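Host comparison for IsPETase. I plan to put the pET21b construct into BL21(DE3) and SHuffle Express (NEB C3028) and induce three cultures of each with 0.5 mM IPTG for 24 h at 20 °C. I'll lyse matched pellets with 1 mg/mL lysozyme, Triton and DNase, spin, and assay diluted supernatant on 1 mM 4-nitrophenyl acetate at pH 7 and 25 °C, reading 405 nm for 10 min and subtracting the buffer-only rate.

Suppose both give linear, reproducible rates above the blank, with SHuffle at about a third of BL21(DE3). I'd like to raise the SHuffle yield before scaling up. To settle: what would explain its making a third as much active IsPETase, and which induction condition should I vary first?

The path to the final number begins with transcription. pET21b uses a T7 promoter, so it needs T7 RNA polymerase. BL21(DE3) supplies this, but SHuffle Express C3028 does not; the version that does is SHuffle T7 Express, C3029. IPTG will lift repression in C3028, yet essentially no IsPETase will be made. Stray transcription by host polymerase is very unlikely to reach a third of T7-driven output.

Lysis then releases host esterases into the supernatant, and these, along with nonspecific protein catalysis including that from the added lysozyme, can cleave 4-nitrophenyl acetate. A buffer blank removes only spontaneous hydrolysis. Background would therefore give linear, reproducible rates, and could readily reach a third of the BL21(DE3) signal if soluble IsPETase yield there is modest. The BL21(DE3) rate contains background too.

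The SHuffle rate is thus most likely lysate background with virtually no IsPETase, and no induction condition is worth varying. The construct should go into SHuffle T7 Express, and the comparison should be repeated at the same settings, subtracting identically treated empty-vector lysate for each host. An anti-His blot, if the construct is tagged, or a PET hydrolysis assay would confirm the product before scaling up.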